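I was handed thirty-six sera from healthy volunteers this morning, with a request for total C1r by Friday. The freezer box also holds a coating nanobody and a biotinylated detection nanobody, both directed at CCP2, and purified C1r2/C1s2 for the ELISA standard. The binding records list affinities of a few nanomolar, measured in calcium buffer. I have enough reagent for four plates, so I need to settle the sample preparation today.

I should put 5 mM EDTA in the diluent and leave calcium out. Copying the binding buffer is tempting, but those records describe single nanobodies meeting tetramer without C1q. In my sera, calcium holds C1r inside complete C1, where the pair probably cannot reach it. Could dilution do the job for me? It might on paper, but serum can stay blank at 1:100 even without added calcium.

So I will make 100 mL of PBS with 0.5% BSA, 0.05% Tween-20 and 1 mL of 0.5 M EDTA. Sera go in at 1:100, followed by further dilutions to reach the curve. My standard gets that buffer too, with tetramer mass multiplied by 0.52 to give C1r. Capture takes two hours at 37 °C.

Support for this is limited, and my pair may behave differently. I will spend plate one on serum and standard with and without EDTA, looking for a gain in serum. I also want corrected dilutions to agree and extra EDTA to make no difference, since seeing signal does not prove full recovery.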